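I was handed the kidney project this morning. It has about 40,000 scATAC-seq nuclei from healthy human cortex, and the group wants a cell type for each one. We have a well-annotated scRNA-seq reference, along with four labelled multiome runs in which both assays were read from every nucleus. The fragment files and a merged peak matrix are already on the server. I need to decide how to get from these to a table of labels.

The multiome can connect the two assays, so nothing forces me to express ATAC in terms of genes. My instinct is to load the peak matrix and keep all those enhancers. But what does one nucleus actually show me? Nearly every peak reads zero, including many that are open in its cell type. Summing over genes gives steadier features, which is probably why gene activity can classify better despite losing distal sites. That choice may matter more than whether I use Seurat or partial least squares (PLS), so I will start there.

First I will go back to the fragments and count over gene bodies extended 2 kb upstream. One annotation and one normalization will serve for both matrices, Z_bridge and Z_query.

Next I need a target matrix Y with a column for each of the K reference types, holding +1 for membership and −1 otherwise. I will fit the PLS model Y ≈ X_ref B on normalized expression, trying K components first and letting cross-validation adjust the number.

Rescaling X_bridge B then gives me scores S for the multiome nuclei. I must leave these continuous, since hard calls would hide ambiguity between neighbouring tubule segments. A second PLS fit, S ≈ Z_bridge C, links them to accessibility. Finally I will rescale Z_query C and take the largest entry in each row as the label.

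Will the advantage hold in kidney? Support is limited to one other tissue and is weaker for fine subtypes. Peaks could still win with deep data or states that differ mainly at enhancers. I will harmonize the label names, rotate the four runs through the bridge role, and predict the remaining three with their RNA hidden. Comparing both inputs by balanced error, the average misclassification rate across types, will stop abundant proximal tubule cells from masking mistakes in podocytes.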